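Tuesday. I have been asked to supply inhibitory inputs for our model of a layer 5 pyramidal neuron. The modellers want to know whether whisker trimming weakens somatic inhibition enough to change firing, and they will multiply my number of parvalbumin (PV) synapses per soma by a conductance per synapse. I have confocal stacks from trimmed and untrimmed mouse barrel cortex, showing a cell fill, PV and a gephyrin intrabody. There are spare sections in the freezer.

Their conductance scales with my count, so I must settle what qualifies. Pairing PV with gephyrin is tempting, but roughly a fifth to a third of real somatic inhibitory synapses show no gephyrin. With an intrabody, about 60% of touching boutons may lack it, some being bystanders. I would undercount and favour large terminals, and if trimming merely reduced gephyrin, the model would lose inputs that still exist. Undetected gephyrin does not mean a silent synapse.

So I need the spare sections, stained for PV, VGAT and GABA-A receptor α1 alongside the fill. With gephyrin hidden, I will find every PV/VGAT bouton touching each soma and accept those with α1 between bouton and cell. I will validate distance limits against shifted channels, inspect every plane, and only then score gephyrin.

The modellers get appositions, confirmed synapses and the gephyrin-positive fraction per cell and mouse. No fixed multiplier can rescue my existing stacks, because that fraction varies. Labs disagree here, so I will check some negative contacts by array tomography before calling the counts absolute.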